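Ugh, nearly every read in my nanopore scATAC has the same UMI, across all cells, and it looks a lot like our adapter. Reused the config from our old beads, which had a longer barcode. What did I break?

Almost certainly just the UMI offset. The old config skips too many barcode bases, so the UMI window lands in the constant adapter. Your raw reads should be fine.

Line up about 50 untrimmed reads on the primer handle and compare them with the new bead layout. Correct the barcode length, UMI start and length, flanking sequences and whitelist. Test on 100,000 reads: most barcodes should match, and every UMI position should show a mix of bases. If there's no random stretch beside the barcode, check whether these beads carry a UMI at all.

Then rerun from raw reads, because cell assignments and deduplication are both suspect. With no UMI, or with barcodes added over multiple PCR cycles, deduplicate by cell barcode and both fragment ends.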